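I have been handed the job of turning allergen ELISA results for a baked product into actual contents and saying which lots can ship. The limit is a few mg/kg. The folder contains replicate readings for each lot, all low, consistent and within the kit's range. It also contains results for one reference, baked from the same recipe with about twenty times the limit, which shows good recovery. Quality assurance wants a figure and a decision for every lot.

My instinct is to divide everything by that reference's recovery, but this assumes the same fraction is recovered at every concentration. It can drop from around 80% at high levels to around 40% at a few mg/kg, in which case I would report half of what is there. Consistent replicates cannot reveal that bias, and the kit standards were never baked in this food. The evidence is narrow and the cause unsettled, so I cannot simply borrow 40% either.

First I will confirm that the limit refers to actual content, since one defined as an uncorrected kit reading needs no correction. Then I will divide each reading by the limit, which gives the recovery below which that lot fails. Wherever that recovery is plausible, the lot stays on hold. Routine LC-MS/MS may be too insensitive to settle it.

The essential job is making references around the limit. I need a blank and about 0.5, 1, 2 and 5 times the limit, with the allergenic ingredient added before baking as a diluted premix so that it spreads evenly. Each true concentration is the target protein added divided by the finished mass.

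I will extract every level several times alongside the lots and calculate recovery as mean reading over true concentration. Where it is demonstrably flat, one factor will do. Otherwise, for a reading y between reference readings y1 and y2, with true contents c1 and c2, I will use c1 + (y − y1)(c2 − c1)/(y2 − y1). Anything under the lowest reference gets reported as below that level, without extrapolation.

Last, I will check the curve with an independently prepared reference at the limit. A lot ships only if it reads below that reference by more than the measurement uncertainty.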